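A microbiologist would naturally assume that a fluorescent sensor that works in culture will work in an animal. Yet inside squid, one signalling sensor disrupts the clumping of bacteria that carry it, perhaps because the affected strain expresses it heavily.

Similarly, the light pulses used to monitor photosynthesis seem negligible beside a day's illumination. Given too often to chilled, brightly lit plants, they can apparently imitate cold injury, possibly by outstripping repair. Each supposedly gentle readout disturbs its living subject.

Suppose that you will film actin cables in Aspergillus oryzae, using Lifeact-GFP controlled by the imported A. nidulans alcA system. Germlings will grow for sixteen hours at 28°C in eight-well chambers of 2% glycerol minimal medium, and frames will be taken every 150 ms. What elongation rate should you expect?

Your readout also touches its subject throughout. Lifeact abundance is the counterpart of sensor load or pulse frequency, and an excess stabilizes actin, so suspect a falsely low rate. In A. nidulans, glycerol supplies enough to slow cables about sixfold, to around 0.1 µm/s. Mixing inducer with a little repressor lowers expression and largely restores dynamics there, but A. oryzae needs its own calibration.

1. Grow and image in 2% threonine plus 0.01% glucose, with neighbouring glucose concentrations in other wells.
2. Keep inoculum, volume and growth time constant.
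3. Compare rates with a glycerol well. Faster cables in dimmer cells would implicate Lifeact.
4. Adopt the faintest condition in which you can still track cables.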